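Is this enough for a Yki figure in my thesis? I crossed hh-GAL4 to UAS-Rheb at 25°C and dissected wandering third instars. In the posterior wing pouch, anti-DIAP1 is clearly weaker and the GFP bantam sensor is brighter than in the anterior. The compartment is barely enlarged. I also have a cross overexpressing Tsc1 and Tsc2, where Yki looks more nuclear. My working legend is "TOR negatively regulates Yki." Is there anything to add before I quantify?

Hold off on that legend, because neither cross has yet told you what Yki is transcribing.

Rheb can deplete DIAP1 and reduce bantam activity while Yki carries on apparently normally. Two targets moving together feels persuasive, but these are both survival factors, and a pro-apoptotic response could hit the pair. Meanwhile, suppressing TOR sends Yki into pouch nuclei with less S168 phosphorylation even as its enhancer binding and output decline. Your second cross may mean the opposite of what you think.

Here is the order I would work in, with most effort on the first step.

1. Put fj-lacZ, ex-lacZ and a minimal Yki-responsive diap1 reporter into both backgrounds and compare posterior with anterior. Include yki RNAi to prove you can see a drop. Repeat the Tsc1/Tsc2 cross at 29°C, since ex-lacZ can miss TOR inhibition at your temperature.
2. Co-stain DIAP1 in the diap1 reporter discs. If only the protein falls, suspect post-transcriptional regulation.
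3. Read any localization or phospho-S168 data beside those reporters.
4. Settle contradictions with Yki ChIP. Budget 150–200 discs per genotype, with IgG, an unrelated locus and yki knockdown as controls, because even normal discs give just two- to threefold enrichment at diap1. For enough TOR-inhibited material, let discs grow, then induce inhibition throughout them 8–10 hours before dissecting.
5. Stain the Rheb discs for active caspase. Add back DIAP1 or bantam at doses that do not enlarge controls. If death is masking growth, expect substantial enlargement, perhaps around double with both.

Write "reduced Yki activity" only where reporters fall, preferably with reduced binding and steady unrelated genes. With today's Rheb data, describe the two decreases as probably Yki-independent. Keep the "probably," since the evidence is thin, the supporting biochemistry concerns Tsc1 mutants, and the repression mechanism is unknown.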